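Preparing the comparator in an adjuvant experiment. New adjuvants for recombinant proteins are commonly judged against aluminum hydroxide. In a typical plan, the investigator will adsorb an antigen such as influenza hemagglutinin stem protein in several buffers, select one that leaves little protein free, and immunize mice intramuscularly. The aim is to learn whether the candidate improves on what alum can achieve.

A fair comparison includes alum at near-physiological salt. Stem protein on alum produces higher titers and better protection in mice when its Tris–sucrose buffer contains 140 mM NaCl. With or without salt, adsorption exceeds 90% at pH 8, so selection by binding can retain the weaker preparation and exaggerate the candidate's merit. Even PBS, in which only 70–80% binds, gives higher titers than the NaCl-free buffer.

Prepare the comparator in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, correcting for the volume of adjuvant stock. Determine adsorption in that buffer, then establish potency by immunization, for example with graded antigen doses and a constant amount of alum.

The benefit applies to stem protein on Alhydrogel in female BALB/c mice, and the chance that it extends to another antigen or animal justifies an inexpensive saline arm. Where reformulation would be costly, first compare IgG with and without salt in about eight mice per group at a limiting dose, holding Tris, pH and aluminum constant. Retain the low-salt buffer if salt brings no gain, and otherwise use 140 mM NaCl.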